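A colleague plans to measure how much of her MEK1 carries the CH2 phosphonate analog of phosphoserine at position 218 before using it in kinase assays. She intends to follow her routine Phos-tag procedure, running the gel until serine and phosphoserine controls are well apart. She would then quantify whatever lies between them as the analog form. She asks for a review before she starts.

The band assignment needs changing. An intermediate position seems reasonable from the phosphonate's higher second pKa, but that prediction fails for superfolder GFP modified at position 150. On 8% Wako Phos-tag gels, that protein runs far above both its serine and phosphoserine forms while they still travel together.

MEK1 with the analog at 218 runs above unactivated MEK1. Its position relative to the matching phosphoserine form is unsettled, so she needs standards to locate it.

She should load serine, phosphoserine and analog MEK1 on two identical gels. One should stop early, with 25 mA for 100–120 minutes as a starting point, and the other should continue until phosphoserine parts from serine. The pair will show where the analog runs and whether its band spreads. Tandem mass spectrometry should confirm the residue.

If the analog is well above both controls early on, she should adopt the short run and calculate upper / (upper + lower). Otherwise, she should use a run length that resolves the analog standard and score the band that matches it.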